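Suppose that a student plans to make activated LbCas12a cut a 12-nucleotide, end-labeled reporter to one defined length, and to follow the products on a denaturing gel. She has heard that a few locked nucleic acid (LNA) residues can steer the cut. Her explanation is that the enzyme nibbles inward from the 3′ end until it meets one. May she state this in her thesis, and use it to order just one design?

Begin with what happens. LbCas12a cuts short strands even when they are wholly 2′-O-methyl or phosphorothioate, and spares wholly LNA ones. Partial LNA slows cutting, and moving one residue a single position can change the product by one nucleotide.

Next, consider how a band arises. The gel shows only labeled fragments, and a fragment accumulates when it forms faster than it is destroyed. Trimming from the 3′ end would leave a fragment ending near the LNA. Cutting anywhere except close to LNA would eventually leave that fragment too. Since both routes predict the band, it cannot prove either. She may offer trimming as a hypothesis, but cannot state it as fact or rely on it for one design.

It follows that placement must be found by screening, especially as outcomes vary from lab to lab. She should order several arrangements of three LNAs and run gel time courses beside plain DNA, with and without target, sizing against an LNA-containing ladder. She should keep the arrangement whose band persists, aiming for roughly nine-tenths of products at one size by one to two hours.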